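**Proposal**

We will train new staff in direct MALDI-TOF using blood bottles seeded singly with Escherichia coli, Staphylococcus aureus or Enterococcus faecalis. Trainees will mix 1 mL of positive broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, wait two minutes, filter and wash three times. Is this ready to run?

**Review**

Haemoglobin carryover is the obvious worry, but the three washes address it.

I also considered whether removing blood might remove bacteria, since purification can take more than intended. Isolating a kinase complex on beads, for instance, probably strips its bound ADP and so hides how it is regulated. Here such a loss requires an organism that cannot withstand the buffer. Cutibacterium acnes can fail despite its thick wall, reportedly lysing and being lost during filtration. Laboratories differ on this, so a wider panel would need checking species by species.

Your bottles, however, contain only three species, all known to perform well under exactly these conditions. Run the training as written. Have trainees spot in duplicate, add 0.5 µL of formic acid, dry the spots and finish with 1 µL of matrix.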